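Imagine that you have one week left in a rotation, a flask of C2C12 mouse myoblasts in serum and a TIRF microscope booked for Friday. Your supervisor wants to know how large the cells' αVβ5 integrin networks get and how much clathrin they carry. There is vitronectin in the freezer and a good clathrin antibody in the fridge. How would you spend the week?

Most of you would coat with the vitronectin, and on Friday you might find nothing to measure. On that surface you can expect focal adhesions after a day, little plaques after about four, and networks by about ten. On fibrillar collagen I, networks take one to three days, and they arrive by the third without any added β5. Those schedules aren't a matched comparison, and vitronectin may manage it sooner, but collagen is your best bet this week.

So on Monday, chill your reagents and coverslips. Working on ice, combine eight parts rat-tail collagen I with one part 10× DMEM and one part 10× reconstitution buffer. Reasonable starting values are a 3–4 mg/mL stock and final concentrations of 26 mM sodium bicarbonate and 20 mM HEPES. Make sure the pH is about 7.4, then centrifuge for 3 minutes at 9,000 g and 4 °C. Spread it as thinly as you can, because your microscope sees just 100–200 nm beyond the glass. Give it 5 minutes on ice, then half an hour at 37 °C in 5% CO₂. Don't let it dry. Add cells in DMEM with 10% serum.

Plate β5 knockdown cells too, in which stonin1 should go diffuse, and some cells on Matrigel. Matrigel suppresses these adhesions and spares coated pits at 24 hours, so confirm that it still does at your endpoint.

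Now, what about that clathrin antibody? If you draw your boundaries with it, you throw away around four-fifths of each network, and your coverage comes out at 100% by definition. Draw them around interconnected structures that have αV and stonin1 and no vinculin. Watch the shape, because stonin1 also lights up plaques and retraction fibers. Only then divide the clathrin-positive area within each boundary by the whole area enclosed.

That settles your week: collagen on Monday, fixation at 72 hours on Thursday, and on Friday, outlines first and clathrin second.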